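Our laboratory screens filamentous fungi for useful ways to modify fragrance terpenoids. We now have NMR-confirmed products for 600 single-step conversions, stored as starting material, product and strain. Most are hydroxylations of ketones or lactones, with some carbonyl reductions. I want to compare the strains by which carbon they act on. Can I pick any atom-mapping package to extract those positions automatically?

The package matters, and I would begin with maximum common substructure (MCS) alignment. Your hydroxylated products have an oxygen that appears nowhere among the recorded inputs. RXNMapper can take the ketone or lactone oxygen for it, making a selective fungus appear to act in two places. Such reassignment is the likely source of its shortfall on metabolic pairs, roughly one exact label in every five or six records relative to MCS. LocalMapper shows no comparable shortfall.

Normalise charges and tautomers, count heavy atoms, and see whether the product contains the starting material. If it does and is larger, take the carbon with the new neighbour. For reductions that preserve the skeleton, take atoms whose hydrogen count changes. For lactone hydrolysis, take the carbonyl carbon. Add equivalent positions, record the rule, and inspect unresolved pairs yourself. Leave pure chiral inversions out.

Transfer to fungal terpenoids is uncertain, so use your NMR assignments to verify about 140 random conversions. Keep fully correct, partly correct and neighbour-only results as separate totals, and choose your tool by the first.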